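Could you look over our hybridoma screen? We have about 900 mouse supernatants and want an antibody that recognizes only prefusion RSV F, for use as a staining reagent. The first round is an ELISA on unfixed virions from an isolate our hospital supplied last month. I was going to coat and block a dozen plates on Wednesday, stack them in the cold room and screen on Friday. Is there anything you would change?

I would drop the cold room stage. RSV from patients is often less stable at 4 °C than at 20 °C, and a sensitive isolate can lose much of its prefusion F within a day. Clones that bind both conformations would still light up, so the screen would seem successful while you discarded the ones you wanted.

1. Before Friday, test plates held at each temperature for 0, 2, 12 and 24 hours. Add 48 hours if you still hope to prepare ahead, because passing a short hold cannot validate a longer one.
2. Measure AM22 binding (P, prefusion) and palivizumab binding (T, total) in triplicate, using an anti-human secondary and subtracting blanks.
3. Calculate P/(P + T) as a proportion of its initial value. Accept refrigeration only if this stays near one and T is adequate.
4. Otherwise, coat on Friday in PBS for one to two hours at 20 °C, block and screen immediately, with both controls on each plate.

Do run the pilot, since isolates differ and this coating schedule is unvalidated.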